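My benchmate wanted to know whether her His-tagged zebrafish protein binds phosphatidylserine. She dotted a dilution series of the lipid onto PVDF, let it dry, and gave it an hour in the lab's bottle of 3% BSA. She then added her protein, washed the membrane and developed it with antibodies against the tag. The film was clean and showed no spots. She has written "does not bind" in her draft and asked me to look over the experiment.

That conclusion is premature, chiefly because the BSA reached the membrane an hour before her protein did. This order is routine for westerns, but with spotted lipids it can make a real interaction invisible. The suggested reason, still unproven, is that albumin settles over the much smaller head groups.

She should repeat the experiment without a separate blocking step. She needs to make new 3% BSA in PBS with 0.1% Tween 20, since an old bottle can also spoil the assay, and stir in her protein at 1–5 µg/mL. The dried membrane goes straight into that mixture and rocks for 1.5 hours at room temperature. Her protein can then compete for the lipid while the large excess of BSA coats the PVDF. Washing and detection follow as before.

The benefit is documented for only a few proteins, so I would run a pre-blocked twin with equal time in protein and image both together. She also needs a known phosphatidylserine binder, an unrelated His-tagged protein and a solvent spot. Any new signal should be verified with liposomes.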